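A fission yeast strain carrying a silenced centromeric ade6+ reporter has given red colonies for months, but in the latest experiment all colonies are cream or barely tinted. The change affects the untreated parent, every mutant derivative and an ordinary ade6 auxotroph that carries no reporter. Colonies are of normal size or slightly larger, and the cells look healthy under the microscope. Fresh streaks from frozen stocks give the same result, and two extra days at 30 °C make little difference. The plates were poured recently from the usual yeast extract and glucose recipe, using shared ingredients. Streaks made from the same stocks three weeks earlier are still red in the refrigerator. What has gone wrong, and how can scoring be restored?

The new plates almost certainly contain too much adenine. Red pigment accumulates only when ade6 cells run short of adenine and switch on their blocked synthesis pathway. Your ordinary auxotroph has also turned pale, which rules out a silencing change as the explanation, and the good growth fits richer medium.

There are two likely sources:

- The shared yeast extract may be a new lot or brand, since its adenine content varies considerably. Check the container and borrow some of a proven lot.
- Someone may have added adenine or used supplemented YES premix. Repour with 0.5% plain yeast extract, 3% glucose and 2% agar, adding other required supplements individually.

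To distinguish them, streak the auxotroph, the reporter parent and an ade6+ control on the suspect plates, plates you make yourself from the current extract, and plates from an old or different lot. Red returning on both replacements indicates a preparation error, while red only on the other lot implicates the extract.

If no suitable extract is available, use EMM or PMG with about 7.5 to 10 mg/l adenine. Score after four or five days at 30 °C, with a night or two at 4 °C to deepen the color. Repeat the affected experiment, and reserve a tub of any good lot for color assays.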